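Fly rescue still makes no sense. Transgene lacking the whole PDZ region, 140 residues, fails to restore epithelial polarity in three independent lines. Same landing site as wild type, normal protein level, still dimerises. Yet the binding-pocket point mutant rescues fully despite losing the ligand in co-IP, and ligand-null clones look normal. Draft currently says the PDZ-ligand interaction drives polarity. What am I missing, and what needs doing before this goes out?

Your data argue against the draft. The pocket mutant and ligand-null clones both suggest that this ligand is dispensable. Removing 140 residues can disable an intact neighbouring segment or disrupt spacing, which independent lines, normal abundance and dimerisation don't exclude. The PDZ could also have a second function, such as binding another partner or lipids outside the pocket.

Before submitting, I would do the following:

1. Compare localisation of all three proteins, ideally in both normal and mutant epithelium, since lost polarity can itself displace them. Mislocalisation of the deletion in normal tissue suggests a targeting defect.
2. Check that the ligand protein is really gone from the clones, because perdurance could hide a phenotype. For embryos, remove the maternal contribution.
3. Test pocket mutant rescue in ligand-null tissue if the stocks allow. Co-IP can miss weak binding, and continued rescue would rule out that explanation.

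To claim the PDZ fold itself matters, make a precise domain deletion and surface substitutions. The fold is only about 90 residues, so your deletion probably removes another 50. Tile those and the sequence beyond both breakpoints with deletions of 10 to 25 residues. If only a flanking deletion fails, and a fragment containing that flank rescues without the PDZ, the activity belongs to the flank. Wherever a deletion fails, try a same-length replacement, using scrambled sequence for linkers or an unrelated PDZ for the fold. Rescue by the swap would favour a spacer role.

Otherwise, submit with the narrower claim: "A 140-residue deletion spanning the PDZ domain fails to restore epithelial polarity, whereas canonical binding to this ligand appears dispensable."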